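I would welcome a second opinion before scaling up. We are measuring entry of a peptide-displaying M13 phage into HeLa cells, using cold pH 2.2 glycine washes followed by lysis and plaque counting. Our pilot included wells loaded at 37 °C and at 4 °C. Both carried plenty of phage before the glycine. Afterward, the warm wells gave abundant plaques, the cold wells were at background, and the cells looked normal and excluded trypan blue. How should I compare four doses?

Keep your glycine protocol and run the doses side by side in replicate wells. Use the same exposure time throughout, chill the plate to stop uptake, and time the washes exactly as before. Return the cells to neutral buffer, lyse them, and express the titers per cell.

Acid becomes a liability when it leaves bound particles behind or damages the cells, as can happen with phage attached to polysialic acid. In that case, you would displace the phage with repeated changes of soluble receptor and subtract the titer of matched, unlysed cells.

Your cold wells show that this difficulty is absent. They held phage on their surfaces without taking it in, and glycine brought them down to background while the cells stayed intact. You have no reason to develop a different stripping step.

Include a cold-loaded control at the highest dose, where the wash has most to remove, and confirm recovery of a known phage spike from lysis buffer. Describe your curve as infectious intracellular phage, since particles inactivated after entry form no plaques.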